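What does passing a test prove? Geneticists select Salmonella that survive an antibiotic by exporting a protective enzyme, intending it to travel through the flagellar machinery. With the commonest mutants excluded, many survivors send it through an altered general secretion channel. The antibiotic spares them just the same.

Plant biologists replace an immune receptor's recognition domain and expect its old target to let go. The target can remain attached through other parts of the receptor, making a successful redesign look like a failure. Both assays register success without identifying what supplied it.

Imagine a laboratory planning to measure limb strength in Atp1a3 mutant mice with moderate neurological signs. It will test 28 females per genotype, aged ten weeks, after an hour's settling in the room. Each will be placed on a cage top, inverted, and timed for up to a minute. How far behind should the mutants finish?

The clock is as indifferent to method as the antibiotic, so one means of success can cover for another. Like the receptor, a mouse has spare contacts. The mutants may not finish behind at all, and could be pronounced strong.

Healthy mice roam the grid, while impaired ones can last just as long, probably because they stay put, hook their hind paws and anchor their tails. That evidence comes from a single line, but it means that a statistically tight tie can hide a large deficit. The laboratory should film and score how each mouse holds on, then run three one-minute trials on a 3 mm rod above padding. Healthy mice typically swing their hind paws up and inch along, whereas impaired ones dangle. Record that behaviour alongside falls, and credit reaching an end post as success.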